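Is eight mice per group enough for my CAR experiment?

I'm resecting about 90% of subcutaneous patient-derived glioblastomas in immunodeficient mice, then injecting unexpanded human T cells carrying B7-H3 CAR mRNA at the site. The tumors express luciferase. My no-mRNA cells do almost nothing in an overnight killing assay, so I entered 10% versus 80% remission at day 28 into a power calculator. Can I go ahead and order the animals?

Change the endpoint first. In this setup, your no-mRNA cells could cure 80–100% of mice, whatever they do overnight, leaving almost nothing for the CAR to add by day 28. Instead, compare changes in log bioluminescence from the postoperative baseline over days 2–8, imaging every other day and matching donors. You need about 16(σ/Δ)² + 1 mice per group, for standard deviation σ and desired difference Δ. Evidence is limited, so pilot your donor for σ and timing. Also consider expanding the cells for five days to reduce control cures.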